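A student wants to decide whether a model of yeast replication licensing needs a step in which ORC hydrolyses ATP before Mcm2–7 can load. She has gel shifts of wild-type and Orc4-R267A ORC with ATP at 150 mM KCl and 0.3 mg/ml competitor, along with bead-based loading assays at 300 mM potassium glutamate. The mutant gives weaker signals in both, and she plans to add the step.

Compare origin binding by the mutant with binding by wild-type ORC plus ATPγS before adding the step.

Question 1. Why does weaker loading fail to justify it?

Loading depends on ORC first occupying DNA. Although R267A footprints normally under mild conditions, it lacks the roughly sevenfold ATP enhancement in stringent gel shifts. Poor occupancy could explain poor loading.

Question 2. How can she distinguish the explanations for weak binding?

She should assay both proteins below saturation with ATP, ATPγS and apyrase-treated, nucleotide-free buffer, calculating shifted/(shifted + free). Wild type should bind similarly with either nucleotide. If it does while the mutant remains at its nucleotide-free level, missing hydrolysis does not explain the binding defect.

Question 3. Can she simply put ATPγS into the loading reaction?

No, because it also inhibits hydrolysis by Cdc6 and Mcm2–7. She should titrate ORC and salt, including 250–350 mM potassium glutamate. Recovery with more ORC or less salt would fit a binding limitation. Good loading would still not prove normal affinity, since crowded DNA on beads may compensate.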